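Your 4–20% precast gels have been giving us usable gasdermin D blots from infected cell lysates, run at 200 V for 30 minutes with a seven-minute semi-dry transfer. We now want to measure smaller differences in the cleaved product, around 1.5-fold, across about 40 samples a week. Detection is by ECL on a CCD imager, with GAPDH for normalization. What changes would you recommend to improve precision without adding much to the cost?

Put most of your effort into normalization, linear detection and replication. A 1.5-fold difference is measurable, and I would make these changes in order:

1. Replace GAPDH with total protein normalization. GAPDH often saturates at the loads needed to see the fragment, and it leaks from pyroptotic cells. Ponceau S imaged before blocking is cheap and usually adequate. If bacteria contribute substantial protein, load equal host cell equivalents and compare at matched MOI.

2. Establish the linear range. Run a twofold dilution series of a strongly positive lysate, from about 40 to 2.5 µg, and choose a load where both fragment and stain respond proportionally.

3. Check once that the cleaved product is a single band. Mycobacteria-infected THP-1 cells can give two at 30–32 kDa, and a short gradient run may merge them, inflating or masking changes in the pore-forming fragment. Other infections may differ, so run yours well down a 12% Bis-Tris gel beside LPS/nigericin-treated cells of the same type, and expose briefly. If you see one band aligned with that control, keep your gels. If two, switch to 12% and quantify the aligned band separately.

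4. Put a pooled reference on every gel. Freeze single-use aliquots at −80°C, load two lanes per gel, and express results relative to their mean. Forty samples fit on four 15-well gels with references and ladders. Keep samples you want to compare on the same gel, and vary their positions between repeats.

5. Standardize harvesting. Include detached cells, use protease inhibitors, and heat promptly in sample buffer. Losing dying cells can easily distort a difference this small.

6. Fix the detection routine. Use an extended-duration ECL substrate, cover the membrane evenly, and image after the same delay each time. Measure unsaturated raw files with consistent local background subtraction.

7. Check the transfer once. Stain the gel afterward and place a second membrane behind the first. If the 31 kDa fragment passes through, use 0.2 µm membrane or shorten the transfer. Your 200 V run is fine if the bands are straight and sharp and there is no doublet to resolve.

To test the result, run one lysate in quadruplicate at both 1× and 1.5× loading, comparing fragment signals before normalization. Aim for a CV below 15%. With overall variation around 20%, plan on five or six independent infections per comparison, analyzed as log values paired by experiment. If technical variation stays high, fluorescent secondaries are the next upgrade, provided your imager supports them.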